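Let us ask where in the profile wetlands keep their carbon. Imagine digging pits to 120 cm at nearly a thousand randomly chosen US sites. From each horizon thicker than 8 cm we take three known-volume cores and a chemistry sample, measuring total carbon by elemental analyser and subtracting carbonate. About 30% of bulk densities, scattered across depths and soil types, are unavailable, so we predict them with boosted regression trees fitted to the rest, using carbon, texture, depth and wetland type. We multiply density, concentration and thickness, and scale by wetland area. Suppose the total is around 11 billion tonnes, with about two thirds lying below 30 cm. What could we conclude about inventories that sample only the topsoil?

We can begin by dividing the total. Two thirds of 11 billion tonnes is about 7.3 billion tonnes below 30 cm, leaving about 3.7 billion above. This is physically reasonable, because the deeper layer is three times as thick. It can hold twice the carbon while containing less per centimetre, and waterlogging helps preserve what is buried there.

Before relying on that split, we should ask whether the predicted bulk densities could have created it, since any error in density passes straight into a horizon's stock. But we measured 70% of the densities, and the gaps are scattered across depths and soil types, so the model is filling in among soils like those it was fitted to. Density is also closely related to carbon content, one of our predictors. Individual predictions will miss in both directions, and those errors will largely cancel across nearly a thousand sites.

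Only a systematic error could matter, so let us try one. If the predicted horizons hold about 30% of the carbon and all their densities are off by 20%, the total moves by roughly 6%, and the depth split hardly changes. We can be much harsher and suppose that every predicted deep density is twice its true value, while the shallow ones are correct. The deep stock then falls to about 6.2 billion tonnes, which is still roughly 63% of the total. Even that implausible error leaves the pattern intact.

We can therefore conclude that inventories stopping at 30 cm capture only about a third of the soil carbon that US wetlands hold in their upper 120 cm. They miss roughly 7 billion tonnes and understate the national stock about threefold. Individual wetlands will differ, and where peat continues below our pits, the shortfall will be larger still.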